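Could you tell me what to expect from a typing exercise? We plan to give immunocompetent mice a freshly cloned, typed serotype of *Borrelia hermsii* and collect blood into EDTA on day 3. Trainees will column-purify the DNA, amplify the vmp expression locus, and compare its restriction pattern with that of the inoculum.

Blood can inhibit PCR, but your column purification should take care of that.

You are expecting descendants to match their founder in a trait that changes spontaneously, and that expectation weakens as generations pass. In this species, variants can add bands to the founder's pattern even without antibody selection. By day 10, most cultures from SCID mice should be presumed mixed, though why variants become so evident is unknown.

They do need time to accumulate, however. You are sampling immunocompetent mice on day 3, which is just where routine typing finds no switching, and before antibodies clear the founder.

Expect the inoculum's pattern, with fragment sizes adding up to the amplicon. Run the exercise as written, and have the trainees report the founder serotype with no variants detected.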